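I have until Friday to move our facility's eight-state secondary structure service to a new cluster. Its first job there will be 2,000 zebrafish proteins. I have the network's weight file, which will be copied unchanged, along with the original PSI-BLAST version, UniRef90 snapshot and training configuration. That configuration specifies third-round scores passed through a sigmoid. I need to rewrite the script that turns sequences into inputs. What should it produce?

These inputs come from a repeated search. PSI-BLAST finds relatives of a sequence, aligns them and calculates a profile, which holds a log-odds score for each amino acid at each position. It then searches with that profile and builds another. Different rounds therefore give different numbers for the same protein, and a sigmoid changes them again by compressing them between zero and one.

Those choices matter when a network is being trained. For the eight-state network SecNet, pairing rounds 1 and 2 is worth almost two percentage points over round 3, and leaving scores raw is worth about half a point. Experience elsewhere is uneven, so a training project should start there and compare against the conventional inputs on its own validation set.

My weight file is being copied unchanged, though. It expects 20 profile values per residue, all between zero and one. Two stacked profiles would supply 40 columns and would not fit. Raw scores would fit but be on the wrong scale. Even a sigmoid-scaled earlier round would differ from what the weights learned. The training configuration decides the matter, so my steps are these.

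1. I will install the original PSI-BLAST version and point it at the original database snapshot.
2. I will search each sequence for three rounds, copying the inclusion threshold, hit limits and profile-saving options from the configuration.
3. I will take the same saved profile that training used, handling early convergence in the same way.
4. I will read its 20 log-odds columns in their original order and convert each score x to 1/(1 + exp(−x)).
5. I will attach any other configured features in their expected positions and pass the result to the network.

The new script will produce third-round sigmoid scores, and I will run the zebrafish proteins on those.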